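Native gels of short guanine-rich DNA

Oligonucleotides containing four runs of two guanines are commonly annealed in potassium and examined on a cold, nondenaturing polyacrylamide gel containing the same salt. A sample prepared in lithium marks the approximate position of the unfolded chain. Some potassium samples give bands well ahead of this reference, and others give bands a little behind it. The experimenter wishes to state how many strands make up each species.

A trailing band may contain just one strand, because loop topology alone can slow a two-tetrad monomer into the multimer zone. Count strands from independent evidence. Such monomers show several imino NMR peaks above 12.0 ppm and lose all imino signals immediately in D2O. Their peaks gain relative intensity when DNA or potassium is diluted tenfold. Multimers resonate mostly below 11.7 ppm, retain some signals overnight and tend to show melting hysteresis. Melt near the gel's concentration, and remember that concentrated NMR samples can contain multimers scarcely present on the gel.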